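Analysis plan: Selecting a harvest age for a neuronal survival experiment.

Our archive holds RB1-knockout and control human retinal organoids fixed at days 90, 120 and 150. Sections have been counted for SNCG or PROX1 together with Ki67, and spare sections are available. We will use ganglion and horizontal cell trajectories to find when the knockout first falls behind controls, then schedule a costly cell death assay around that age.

Plotting SNCG and PROX1 counts against age would be the normal route, but RB1-deficient cone precursors carry both markers. As they multiply, they can hide a neuronal decline or turn it into an apparent rise, sending us to the wrong age.

We will therefore rebuild the curves from sections stained simultaneously for nuclei, Ki67, one lineage marker and one cone marker. From RXRγ, CRX and OTX2, we will select one that detects tumor cells without excluding control neurons.

Each cell will be judged through its full depth. Only lineage-positive cells lacking cone signal will enter the curves, expressed as estimated numbers per organoid because tumor growth depresses percentages. Any Ki67 among them will prompt a VSX2 panel to check for progenitors. We will record contamination, the cone-positive share of lineage-positive cells, for every age, antibody and genotype.

The assay will cover the interval leading up to the first corrected deficit, which could reflect either death or blocked differentiation. Since this correction has no established benchmark, we will check the chosen age by single-cell sequencing of fresh organoids.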